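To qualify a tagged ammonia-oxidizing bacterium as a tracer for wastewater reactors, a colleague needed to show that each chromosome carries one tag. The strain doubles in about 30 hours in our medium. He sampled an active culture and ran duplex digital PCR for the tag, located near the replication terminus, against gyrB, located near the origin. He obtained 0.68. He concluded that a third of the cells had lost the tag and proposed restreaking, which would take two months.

Measure the tag against a gene right beside it before restreaking, and use the untagged parent to find out how much chromosome position contributes.

In a growing population, many chromosomes have already copied gyrB but have not yet reached the tag. With one tag per chromosome, steady exponential growth gives tag/gyrB of about 2^(−C/τ), where C is replication time and τ is doubling time. A value of 0.68 requires only that replication take a little over half a doubling time. Slow growth does not exclude this, because slow growers may also replicate slowly. Fork speeds from other species cannot settle the matter.

1. Choose a single-copy neighbor within about 10 kb of the tag, outside the homology arms and absent from the delivery vector. The two loci will be copied almost simultaneously.
2. Duplex the tag and neighbor assays. For each channel, calculate λ = −ln(negative partitions/total partitions). Report λ_tag/λ_neighbor.
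3. Harvest replicate parent cultures at the same growth stage and measure the native insertion site against the neighbor. Set the acceptance range from these, provisionally expecting about 1.0–1.2 and more scatter with scarce template.
4. Measure neighbor/gyrB in both strains. To use the original result, divide tag/gyrB by neighbor/gyrB from that same extract. Avoid a fixed factor, since the bias may vary between harvests.
5. Confirm the structure by PCR across the whole locus or by sequencing.

A tag/neighbor ratio within baseline, with similarly low neighbor/gyrB in both strains, supports one tag per chromosome. A reproducibly low tag/neighbor ratio would justify looking for untagged cells, while a high one calls for tests for backbone and extra insertions.

Simply sampling an older culture is unreliable, because replication may still be unfinished. Evidence on the size of this effect in slow growers is thin, so the parent measurements should decide how much applies to this species.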